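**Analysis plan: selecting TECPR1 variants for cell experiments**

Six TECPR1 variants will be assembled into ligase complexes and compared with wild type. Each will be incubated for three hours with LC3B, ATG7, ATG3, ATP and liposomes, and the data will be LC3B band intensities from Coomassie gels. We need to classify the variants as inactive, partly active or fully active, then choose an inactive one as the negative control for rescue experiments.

The conventional score is the fast band's share of LC3B in the whole reaction, but this could make a dead variant look partly active. ATG7 produces soluble AMPylated LC3B regardless of ligase function, and it can migrate with LC3B-II. A no-ATP blank lacks both forms and would miss this. Subtracting a constant is also unsafe, because active variants may use up the intermediate.

Classification will therefore rest on fractionated samples.

1. Reactions, including controls lacking ATG3, liposomes or ATP, will be centrifuged at about 180,000 × g for 30 minutes before denaturation. A fluorescent lipid will verify membrane recovery.
2. Supernatants will be removed immediately, and equal proportions of each pellet and supernatant will be quantified within the linear range.
3. The score will be 100 × fast pellet band / summed LC3B bands from both fractions. Fast material in the supernatant will enter only the denominator.
4. Scores will be compared with wild type and the no-ATG3 control, which retains AMPylation without conjugation.

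Variants matching wild type will count as fully active, and those with intermediate scores as partly active. Only those consistently at the no-ATG3 background will qualify as negative controls.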